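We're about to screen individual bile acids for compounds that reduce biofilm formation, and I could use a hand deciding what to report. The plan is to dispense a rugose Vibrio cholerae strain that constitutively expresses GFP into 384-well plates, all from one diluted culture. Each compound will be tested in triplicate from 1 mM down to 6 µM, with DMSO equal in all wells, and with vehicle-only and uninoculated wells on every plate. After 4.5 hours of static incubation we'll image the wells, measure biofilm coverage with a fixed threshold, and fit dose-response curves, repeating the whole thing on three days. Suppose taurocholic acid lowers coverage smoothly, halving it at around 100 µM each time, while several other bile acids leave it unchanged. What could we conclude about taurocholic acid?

Let's start with what the camera counts, which is the area where GFP is bright enough to cross our threshold. That falls if there is less biofilm, but also if there are fewer bacteria or each is dimmer. So if taurocholic acid did nothing to biofilm formation itself, could we still get this curve?

Growth inhibition could produce it, and neither vehicle nor uninoculated wells would tell us. However, we would need a substantial growth defect at 100 µM. Vibrio cholerae is adapted to the small intestine and tolerates millimolar bile salts, and taurocholate is a relatively mild, conjugated one that stays ionised and crosses membranes poorly. Our midpoint is also tens of times below the concentration at which it forms micelles. Toxicity or wholesale detergent action is therefore unlikely to explain the halving. The inactive bile acids argue further against a generic effect, especially if some are more hydrophobic.

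What about dimming? A fixed threshold can magnify a small brightness change, but taurocholate doesn't absorb appreciably at GFP wavelengths, expression is constitutive, and rugose microcolonies should be well above background. We can check in the same images whether colonies are actually smaller or fewer, and whether the curve survives a shift in threshold.

We can therefore report that taurocholic acid reproducibly reduces biofilm coverage by this rugose strain, with a half-maximal concentration near 100 µM after 4.5 hours of static incubation, and that the activity isn't shared by all bile acids. A real effect on biofilm accumulation is the likeliest reading. An optical density reading on resuspended wells would let us add that growth is unaffected, as we expect. We shouldn't yet name a mechanism, because reduced attachment, reduced matrix production and increased detachment would all give this endpoint.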